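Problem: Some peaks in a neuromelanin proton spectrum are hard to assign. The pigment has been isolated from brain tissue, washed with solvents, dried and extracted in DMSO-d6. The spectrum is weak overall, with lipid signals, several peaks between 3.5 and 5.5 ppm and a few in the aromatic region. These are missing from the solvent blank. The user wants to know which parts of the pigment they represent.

The telling detail is that this is the pellet's first extract. A milligram of pigment releases only about 50 µg, so small amounts of loosely associated compounds can pass for structural components. A blank cannot show what arrived on the solid.

Remedy: Return the same pellet to 0.7 mL of fresh DMSO-d6 and stir very slowly for 48 hours. Sonication is unnecessary, and its effects are untested. Centrifuge and measure the clear liquid with WATERGATE, about 8,000 scans at 400 MHz and 1.5 Hz line broadening. Do this two or three times with unchanged settings.

Expect to lose the 7.2 ppm peak, which must not be assigned to melanin, and probable protein peaks at 3.7, 4.6 and 5.5 ppm. Dolichol should remain at 1.6, 2.0 and 5.1 ppm.

Follow with water-suppressed DOSY, initially using a 200 ms diffusion time and 2 ms gradients at 32 strengths. Distrust anything diffusing faster than the 5.1 ppm signal, checking especially 6.5, 8.2 and 8.5 ppm. Assign what remains using COSY and HSQC. Persistence suggests covalent attachment but does not prove it.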